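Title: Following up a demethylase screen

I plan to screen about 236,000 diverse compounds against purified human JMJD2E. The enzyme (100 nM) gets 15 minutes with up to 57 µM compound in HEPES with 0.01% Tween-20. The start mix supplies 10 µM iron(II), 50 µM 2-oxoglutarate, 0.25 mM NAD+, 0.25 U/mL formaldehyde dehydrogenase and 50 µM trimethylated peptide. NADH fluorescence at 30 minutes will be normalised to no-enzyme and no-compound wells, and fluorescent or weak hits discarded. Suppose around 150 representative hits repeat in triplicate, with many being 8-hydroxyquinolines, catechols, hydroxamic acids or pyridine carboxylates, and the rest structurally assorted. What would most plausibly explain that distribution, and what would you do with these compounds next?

What strikes me is that all four families bind metals. JMJD2E uses an iron(II) centre that 2-oxoglutarate grips through two oxygens, and hydroxyquinolines, catechols, hydroxamates and suitably substituted pyridine carboxylates can take its place.

Could they instead be inhibiting formaldehyde dehydrogenase? That would also lower NADH, and it is a zinc enzyme. However, its zinc is tightly held, whereas the demethylase relies on exchangeable, added iron. To explain this distribution, several families well suited to inhibiting iron oxygenases would have to act mainly on the dehydrogenase, strongly enough to make it limiting. I think that unlikely, although a few assorted hits might do so.

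The more substantial question is where they bind the iron. At 57 µM compound and 10 µM iron, even a chelator needing three molecules per metal has nearly twice the amount required to bind it all. Simple sequestration could therefore explain some hits near the top concentration, especially catechols, which also promote iron oxidation. It would repeat perfectly in triplicate. It is a poor explanation for inhibition at around 1 µM, where there is too little compound to deplete the pool.

I would read the distribution as mostly real suppression of demethylase activity through iron binding, with a mixture of active-site ligands and solution chelators. I would run dose responses on fresh material, do a quick formaldehyde-fed dehydrogenase counterscreen that I expect most to pass, and confirm peptide demethylation directly by mass spectrometry. Then I would vary iron and 2-oxoglutarate separately. A large loss of potency with excess iron suggests sequestration, while competition with 2-oxoglutarate and retained potency in excess iron favours active-site binding. I would keep the chelating scaffolds that pass, probably starting with the hydroxyquinolines, along with any confirmed assorted hits, and take them into structural work, selectivity tests against PHD2 and FIH, and cellular H3K9me3 assays.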